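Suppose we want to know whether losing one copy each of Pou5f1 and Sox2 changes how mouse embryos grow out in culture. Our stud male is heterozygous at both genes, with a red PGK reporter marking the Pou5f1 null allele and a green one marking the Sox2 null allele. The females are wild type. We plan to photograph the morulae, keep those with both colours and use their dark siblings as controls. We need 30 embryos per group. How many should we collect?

First, find when the embryo begins strongly transcribing each host gene, and take that as the provisional onset of its reporter. Leave maternal stores and trace expression out of it. Although we call PGK constitutive, it can follow the timing of its locus, appearing around the 8-cell stage at Pou5f1 and only in blastocysts at Sox2. Our planned sort falls between those onsets.

Second, write p = t × d for each colour. The visible fraction equals the transmission probability times the fraction of carriers detectable. In morulae, red is about 0.5 × 1 and green about 0.5 × 0. Allow for dim carriers near either transition.

Third, combine these unlinked loci, calling the visible fractions r and g. Red alone is r(1 − g), green alone is g(1 − r), both is rg, and neither is (1 − r)(1 − g). So the morulae should be half red and half dark. If you answered 120 from Mendel alone, you would find almost no double positives, and half your controls would carry the Sox2 mutation. Collecting more would not help. After both onsets, each class approaches a quarter, and 120 embryos give 30 per group on average. Add a margin for chance and culture losses.

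Fourth, measure detection before committing those animals. Track single embryos alongside noncarriers, genotype them, and choose the earliest stage at which both colours separate cleanly. Try about embryonic day 4.5. Our prediction has only qualitative backing from these two loci, and differences between the fluorophores could contribute.

Finally, check that each colour appears in about half of every collection. Too few positives suggests carriers hiding among the controls. Immunostain positive and dark samples for the target proteins too, remembering that our heterozygotes should retain protein, so genotyping is the decisive check here.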